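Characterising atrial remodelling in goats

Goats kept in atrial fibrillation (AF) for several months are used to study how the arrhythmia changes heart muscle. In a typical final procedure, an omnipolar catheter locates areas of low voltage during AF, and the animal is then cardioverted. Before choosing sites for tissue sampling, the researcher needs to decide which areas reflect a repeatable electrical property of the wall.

Collect two bipolar maps from one pacing site, first slowly and then near the AF rate with 1:1 capture. Rate-sensitive muscle regains its voltage during slow pacing, so that map alone could make real abnormalities look spurious. Using one voltage cutoff, label areas fixed if the slow map confirms them, functional if only the fast map does, and unconfirmed otherwise.

The human intervals are 600 and 250 ms, and most areas lost at the first return at the second. Transfer to goats is uncertain, so adapt the intervals and count how many return.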